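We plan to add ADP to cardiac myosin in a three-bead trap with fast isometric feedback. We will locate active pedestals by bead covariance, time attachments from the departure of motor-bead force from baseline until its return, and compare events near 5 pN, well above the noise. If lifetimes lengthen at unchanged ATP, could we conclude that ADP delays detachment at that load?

Timing a state through a readout invites the question of whether the readout can reset while the state persists, since that would shorten the apparent lifetimes. Under feedback, covariance can do so momentarily. People who time events by covariance therefore merge across gaps shorter than two windows when motor-bead force hasn't returned to baseline.

For those spikes to split an event, though, covariance has to determine its end. Yours only chooses the pedestal, and your clock keeps running until the load is gone. Compare the lifetimes as planned, with no merging step. A reproducible increase would support the conclusion that ADP delays detachment near 5 pN.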